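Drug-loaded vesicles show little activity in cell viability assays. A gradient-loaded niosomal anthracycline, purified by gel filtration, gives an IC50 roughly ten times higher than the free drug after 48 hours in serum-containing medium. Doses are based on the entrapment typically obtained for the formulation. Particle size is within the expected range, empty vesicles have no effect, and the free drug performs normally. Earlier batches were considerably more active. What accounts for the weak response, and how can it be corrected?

Most likely this batch contains much less drug than assumed. Gel filtration removes whatever failed to load, so dosing from typical entrapment turns poor loading into apparently poor potency. Normal size says nothing about drug content.

Dissolve an aliquot in 90% acidified isopropanol and measure the anthracycline (near 480 nm for doxorubicin) against standards containing empty vesicles. Disruption matters because entrapped drug has altered absorbance and quenched fluorescence. Recalculate the IC50 from the measured concentration. If it matches earlier batches, the dose was the problem.

Low content usually means a weak gradient or leakage before purification. Check that buffer exchange is complete and the external pH remains at its intended value (7.4 or above) after adding drug, then load promptly. Compare room temperature, 37, 45 and 60 °C, since some niosomes load best unheated, probably because heat collapses their gradient. If loading stays poor, try fresh surfactant and cholesterol.

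If content is normal, consider slower release or degraded drug. Compare release in medium at 37 °C with a fresh batch and extend exposure to 72 hours. Slow release calls for checking the cholesterol content and trapping salt against earlier records. HPLC will reveal degradation that absorbance can miss, in which case reload with fresh drug, protected from light and prolonged alkaline pH.

Dose every future batch by measured content, ideally assayed on the day of treatment.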